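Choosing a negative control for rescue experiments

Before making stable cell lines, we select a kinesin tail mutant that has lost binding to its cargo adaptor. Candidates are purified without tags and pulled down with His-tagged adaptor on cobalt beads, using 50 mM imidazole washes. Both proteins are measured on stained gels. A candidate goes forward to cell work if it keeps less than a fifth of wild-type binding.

1. **Match adaptor input, beads, washing and gel loading across tubes.** This makes the recovered amounts of tail directly comparable.
2. **Run adaptor alone, each tail alone at every dose, and standards for both proteins.** These supply baseline retention, background and the conversion to pmol.
3. **Apply the cutoff to net tail recovery.** Subtract the tail-only background, then divide mutant by wild type at the same dose. Advance candidates below 0.2.
4. **Keep recovered adaptor out of that calculation until you have checked it.** Binding may protect adaptor from being washed off. Dividing by its band would then penalize wild type and flatter defective tails, so you could discard your best control.
5. **Chart adaptor recovery across independent repeats.** The effect's frequency is unknown, so each pair needs checking. Division is acceptable when recovery differs from adaptor alone only randomly. Score both ways to see whether your choice changes.
6. **Retest the chosen mutant by biotin capture before making lines.** Pull-down recovery is not an affinity, and the defect's size can vary with format.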